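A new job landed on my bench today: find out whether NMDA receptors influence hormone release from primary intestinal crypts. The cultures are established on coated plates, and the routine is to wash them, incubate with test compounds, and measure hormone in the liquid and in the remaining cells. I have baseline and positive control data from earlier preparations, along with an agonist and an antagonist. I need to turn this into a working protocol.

Most people would start by leaving out magnesium, since it plugs the channel at rest. That could cost me the cultures. Attached crypts can come away quickly without it, probably because calcium is a poor substitute in integrin binding, and the tolerance of GLUTag cells tells me nothing about them. Losses while washing would shrink my signal. Losses during treatment could mimic stimulation by shrinking the lysate term in 100 × supernatant / (supernatant + lysate).

So all my washes get 1.2 mM MgCl₂, and so do my incubations until I have grounds to change them. The rest of the saline is, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 10 HEPES and 1 glucose, with 0.1% fatty-acid-free BSA and 10 µM glycine, at pH 7.4.

The warning rests on limited, unquantified observation, and the workarounds are unvalidated. I will give spare wells the full handling and incubation at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺, counting marked fields at both ends. I can adopt the lowest level that matches 1.2 mM for attachment, LDH leakage, basal output and forskolin/IBMX response.

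Some block will remain. The neuronal estimate of the unblocked fraction is 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. That is only about 22% at 0.3 mM and −60 mV, so a flat result cannot exclude receptors.

If every reduction fails, I can depolarize modestly with KCl against matched controls, or move to a tolerant line confirmed to express the subunits and my hormone.

The antagonist goes in alone and with agonist plus glycine. I will pilot 10 and 300 µM glycine, allow for effects in either direction, and consider GluN1 knockdown for specificity. Each time, I will recheck attachment, spin out floating cells, and question any rise accompanied by cell loss or lower total hormone.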